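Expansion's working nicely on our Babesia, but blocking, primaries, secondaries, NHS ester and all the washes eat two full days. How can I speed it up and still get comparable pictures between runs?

Aim for one working day by staining smaller pieces with warm, agitated incubations.

1. Cut out only the gel you need, and shrink it in PBS.
2. Skip separate blocking and dilute antibodies in 2% BSA in PBS.
3. Give primaries 2.5 to 3 hours at 37 °C.
4. Combine secondaries, NHS ester and DNA stain for 2.5 hours in your usual ester diluent, avoiding Tris and glycine, which consume the ester.
5. Wash three times for 10 minutes in PBS with 0.1% Tween after each incubation.
6. Expand in three 30 minute water changes, or overnight.

Record that diluent, since it can change the picture. In Plasmodium, DyLight 488 ester outlines membranes in 3% BSA but highlights protein-dense organelles in plain PBS. Babesia and other dyes may differ, so test before switching.

Compare both schedules once on halves of one gel, moving any weak primary to overnight. Then keep diluent, gel thickness, timings, concentrations and imaging settings fixed, use single-use ester aliquots, and measure each gel's expansion factor.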